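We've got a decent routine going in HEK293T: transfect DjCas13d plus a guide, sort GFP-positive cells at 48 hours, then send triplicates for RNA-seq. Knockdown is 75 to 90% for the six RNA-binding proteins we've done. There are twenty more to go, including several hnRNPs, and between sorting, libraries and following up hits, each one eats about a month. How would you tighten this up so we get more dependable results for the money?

I'd switch to hfCas13d for abundant targets such as hnRNPs (roughly the top 5% by TPM, though no cutoff is known to be safe). These can activate enough DjCas13d to cut bystander RNAs and shift hundreds of genes, which RINs and non-targeting controls miss. hfCas13d usually gives similar knockdown with far fewer changes.

Results vary between labs, so check before scaling up. Look in your existing six datasets for shared changes that grow with target abundance, and for lower GFP with targeting guides, which would also bias your sort. Then pilot one hnRNP with both enzymes against siRNA, including a guide against an abundant, dispensable transcript. If collateral effects persist with hfCas13d, use siRNA or CRISPRi for the abundant targets.

Replace triplicates of one guide with three independent guides per target, each transfected on two days. Agreement between guides weeds out guide-specific artifacts, though not collateral cleavage. Run five or six targets per batch, sharing two non-targeting controls per enzyme.

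Confirm protein loss by western before making libraries, since many of these proteins need 72 hours or more. Watch for paralog compensation too, particularly between HNRNPA1 and HNRNPA2B1.

If transfection exceeds about 80%, try dropping the sort. Freeze lysates and prepare libraries together, using inexpensive 3' counting for expression, or 40 to 60 million paired-end reads for splicing.

Check ENCODE first, as many hnRNPs already have knockdown and eCLIP data in K562 and HepG2. Reserve follow-up for hits shared across guides, and confirm the best without Cas13 or by rescue with a guide-resistant cDNA.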